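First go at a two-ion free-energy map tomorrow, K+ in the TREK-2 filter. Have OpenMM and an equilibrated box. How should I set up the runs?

I'd use 2D umbrella sampling on each ion's z relative to the filter backbone's center.

- Use CustomCentroidBondForce with 0.5 Å spacing and springs of 10 to 20 kcal/mol/Å² (4,184 to 8,368 kJ/mol/nm²).
- Skip windows where the ions swap or come within 3 Å, and confine them to a flat-bottom cylinder.
- Seed from neighboring windows, discard 0.5 ns and collect 2 to 5 ns, saving both coordinates every picosecond.
- Keep other filter ions and intervening waters consistent, since each occupancy gives a different map.
- Combine with WHAM or MBAR, extending until both halves of the data agree within about 1 kcal/mol.

Tomorrow, pilot ten windows and check overlap and carbonyl flips before launching hundreds. Plot filter side-chain torsions too, since even outward-facing ones may reshape the coordinating backbone. If one flips only rarely, compute a separate map with each rotamer restrained. If the grid is too expensive, locate the pathway with well-tempered metadynamics first.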